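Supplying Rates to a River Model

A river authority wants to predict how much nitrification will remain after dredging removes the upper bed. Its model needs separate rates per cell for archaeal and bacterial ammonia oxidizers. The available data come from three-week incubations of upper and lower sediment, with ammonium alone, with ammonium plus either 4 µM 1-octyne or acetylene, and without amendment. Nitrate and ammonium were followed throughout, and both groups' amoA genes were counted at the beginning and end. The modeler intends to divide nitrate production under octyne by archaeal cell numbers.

A single octyne dose was used for both layers, and nobody has established that it stopped the bacteria in either. In sediment, bacteria can retain from roughly a tenth to over half of their activity. Assigning that nitrate to archaea inflates their rate per cell, deflates the bacterial rate, and carries both errors into the dredging forecast.

First inspect bacterial amoA under octyne. An increase alongside nitrate production indicates incomplete inhibition, assuming these bacteria grow only by oxidizing ammonia.

In that case, fit all treatments together, one layer at a time. Give each group a rate r = f × vmax × B × C/(K + C) and growth dB/dt = Y × r − k × B. Here B is cell density, C ammonium, K half-saturation, Y yield and k decay. Estimate the remaining activity f for bacteria under octyne, fixing it at zero under acetylene and one otherwise. Match the summed rates to nitrate production.

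Pass the fitted maximum rates per cell, vmax, to the river model with their uncertainties, flagging any that merely repeat literature priors.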